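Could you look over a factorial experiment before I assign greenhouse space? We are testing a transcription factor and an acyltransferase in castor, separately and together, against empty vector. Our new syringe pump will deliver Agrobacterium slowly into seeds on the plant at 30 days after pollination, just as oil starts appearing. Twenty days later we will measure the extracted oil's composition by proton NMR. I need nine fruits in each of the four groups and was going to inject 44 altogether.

Please change the injection date to about 40 days after pollination. Although oil is appearing at day 30, those seeds are about as vulnerable as 20-day seeds, and you should expect virtually none to last until your NMR run. Whether gentler delivery can save them is unknown, so do not count on the pump. Day 40 gives your genes the period of fastest oil synthesis, whereas waiting until day 50 buys survival at the cost of most of the remaining effect.

Next, enlarge the experiment. A thin suspension and a vented seed will still leave you losing 50–60% of fruits. The number to treat is your target divided by both the surviving fraction and the expressing fraction. If 60% of survivors express, which is only a planning guess, 9 / (0.4 × 0.6) rounds up to 38 per group, or 152 altogether. In the combined group, count only seeds expressing both genes.

Label flowers as you pollinate them. Near the date, cut a few extra fruits and make sure the endosperm is clearly formed, gaining oil and still moist. The timing has not been widely tested, so if your plants seem ahead or behind, first inject small batches at 35, 40 and 45 days. Wait the entire 20 days and use the youngest age that supplies enough expressing seeds.

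For treatment, take AGL1 cultures at optical density 0.2 and exchange the broth, by pelleting, for the same volume of MS plus 30 g/L sucrose and 100 µM acetosyringone. Insert a 0.33 mm needle through the fruit wall into the endosperm, open a second hole in the seed for pressure relief, and pump in roughly 300 µL.

Track abortions until collection 20 days later, then check expression and compare spectra with same-age empty-vector samples. Existing oil will soften the differences. Examine survival across all four groups, since selective loss could imitate an interaction.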